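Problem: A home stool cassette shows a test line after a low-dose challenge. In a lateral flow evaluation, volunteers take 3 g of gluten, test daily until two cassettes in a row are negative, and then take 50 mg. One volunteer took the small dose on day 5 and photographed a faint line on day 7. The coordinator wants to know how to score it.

Score it "indeterminate, possible carryover". Gram doses are excreted intermittently, so peptides can return after negative days and give the same faint line as fresh gluten. Day 7 lies within both the large dose's window (0.5 to at least 8 days) and the small dose's (0.5–3 days). Report detection with such cases counted first as hits and then as misses. Next time, give 50 mg first, or wait about two weeks and also require negatives. These timings are provisional, especially for cassettes, so check them in volunteers given only 3 g.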